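It is easy to read a B cell's lack of GL7 as proof that it never visited a germinal centre, where antibody genes mutate. Yet some mutated cells in immunised mice have little of this marker, probably losing it as they mature. Reading it alongside a maturation reporter recovers them.

Similarly, requiring a notch in the electrical spike misses many putative noradrenergic neurons in rats. A graded measure of spike shape, checked against electrode location, is more useful. Both yes-or-no tests exclude the less familiar members of a group.

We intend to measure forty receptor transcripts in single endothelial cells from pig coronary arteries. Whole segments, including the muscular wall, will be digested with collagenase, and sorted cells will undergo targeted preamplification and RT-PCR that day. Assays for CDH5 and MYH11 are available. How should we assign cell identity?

Two markers invite another yes-or-no definition, with the same blind spot for exceptions.

- The rigid requirement, like GL7 or the notch, would be undetectable MYH11.
- The overlooked class would be endothelium with traces of it.
- The corroboration, like the reporter or location, would come from additional lineage genes.

A small body of evidence shows that mouse aortic endothelial cells can all carry low Myh11, for reasons unresolved. If pig arteries share this, strict exclusion could erase the target population.

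To find out, compare candidates with smooth muscle from the same segments. If weak MYH11 is widespread, draw a boundary midway between the median Ct values, provided the groups separate clearly. Keep CDH5-positive cells with later or absent MYH11 amplification. Corroborate with endothelial ADGRF5 and ADGRL4, which should generally be present, and muscle LGR6 and MRGPRF, which should be scarce, after validating all four in pig.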